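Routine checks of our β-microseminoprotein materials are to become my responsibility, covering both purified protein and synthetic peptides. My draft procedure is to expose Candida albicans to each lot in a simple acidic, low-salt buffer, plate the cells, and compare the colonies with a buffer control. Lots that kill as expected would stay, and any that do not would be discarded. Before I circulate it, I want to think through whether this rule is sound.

The rule for keeping lots is fine, since material that kills at its expected potency needs nothing more. The rule for discarding them is too quick. The purified protein can show no activity even in acidic buffer without added calcium, then kill once EDTA is included. Its peptides can lose activity in storage and regain it with EDTA too, though there is little evidence on that and I'll have to see how ours behave.

Calcium inhibits killing, and I can't call a sample metal-free just because I added none. Still, I don't know the cause of the storage loss. It could be calcium, another metal, or partial deterioration that EDTA offsets by sensitizing the fungus.

Every apparently inactive lot therefore gets a second test.

1. I'll run buffer, EDTA only, material only, and material with equimolar EDTA. Full-length protein and EDTA go in at 25 µM each, at pH 4. Peptides go in at a dose and pH that worked before, with no expectation of full recovery.
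2. I'll use 4,000–10,000 cells in 10 mM Tris with 5 mM glucose, hold them at 37°C for 4 hours, and plate.
3. I'll read the combination against EDTA only. If that control kills, I'll cut the EDTA dose and start over.
4. If no condition kills, I'll confirm the assay with known active material, then check the lot's integrity or replace it. EDTA can't fix a wrong sequence or extensive cleavage.

I'll specify ATCC 90028 and low-salt buffer, since that is where the rescue is established. Our water and storage habits may affect which lots need it.

The change costs only two extra conditions, so I'm rewriting the draft. A lot that kills only with EDTA will stay, labelled with that requirement and reserved for work that tolerates a chelator.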